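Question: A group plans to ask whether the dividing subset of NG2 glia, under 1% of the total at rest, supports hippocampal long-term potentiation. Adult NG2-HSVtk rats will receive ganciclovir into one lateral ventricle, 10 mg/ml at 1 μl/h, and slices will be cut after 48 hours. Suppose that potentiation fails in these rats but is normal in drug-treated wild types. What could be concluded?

Model answer: The design treats a passing state as though it marked a permanent class of cells. A sustained treatment catches every cell that enters that state, and if deaths induce others to enter it, a selective treatment can become a wholesale one.

Ganciclovir kills HSVtk-expressing cells mainly as they divide, and NG2 glia divide when their neighbours vanish. Successive rounds of replacement probably expose almost all of them. Attributing the deficit to a tiny subset would therefore greatly understate the lesion.

At this dose, the prediction should be about 85% loss after one day and more than 99% after two. Inflammation and the loss of roughly three quarters of viable hippocampal neurons can accompany it, which could abolish potentiation by itself. The result would show only that transgene-dependent damage impairs potentiation.

Because laboratories have had mixed outcomes, the group should measure its own lesion. It should fix adjacent slices, count NG2/Olig2 double-positive cells and viable neurons against controls from the same side, and make no claim about the dividing subset if the wider population has gone.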